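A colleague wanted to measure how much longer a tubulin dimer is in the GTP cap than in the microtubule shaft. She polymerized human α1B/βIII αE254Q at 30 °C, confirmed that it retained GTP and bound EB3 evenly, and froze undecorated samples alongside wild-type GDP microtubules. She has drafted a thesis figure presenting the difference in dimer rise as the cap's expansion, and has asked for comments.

Her controls do not establish fidelity. Despite its conservative substitution, pure αE254Q assembles and nucleates too rapidly and grows curved. Expect it to show roughly 0.8 Å of expansion, half the best estimate of 1.7 Å.

She should remake the sample with 2 µM αE254Q, 8 µM αE254N and 1 mM GTP. Keeping Q in the minority, she should adjust the proportion until plus ends grow at wild-type speed, then verify untuned properties, including nucleation and persistence length. The revised figure should use undecorated, 13-protofilament microtubules and identify them as a mimic.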